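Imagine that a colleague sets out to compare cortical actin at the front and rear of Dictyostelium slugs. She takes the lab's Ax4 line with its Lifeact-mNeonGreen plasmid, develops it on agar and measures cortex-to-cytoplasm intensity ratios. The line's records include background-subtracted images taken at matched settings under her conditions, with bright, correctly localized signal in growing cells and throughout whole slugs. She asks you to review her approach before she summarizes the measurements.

The whole-slug images already on file settle the main question about this reporter. When mNeonGreen is expressed from a plasmid in Ax4, alone or behind a partner, much of its fluorescence can be gone by the slug stage. Laboratories have had different experiences of this, so what counts is how a particular construct performs locally.

Her records cover the same construct, strain and conditions, and they show signal across entire slugs, with the expected localization. She is therefore not relying on a few unusually bright cells. Changing to Achilles or reversing the fusion would cost time without solving any problem she has, and there is no reason to repeat the validation.

Her routine analysis is appropriate. She should divide background-subtracted cortical intensity by background-subtracted cytoplasmic intensity for each cell, then average the ratios separately for the front and rear of each slug. She can keep Lifeact-mNeonGreen and report the paired regional differences, with each slug contributing one pair.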